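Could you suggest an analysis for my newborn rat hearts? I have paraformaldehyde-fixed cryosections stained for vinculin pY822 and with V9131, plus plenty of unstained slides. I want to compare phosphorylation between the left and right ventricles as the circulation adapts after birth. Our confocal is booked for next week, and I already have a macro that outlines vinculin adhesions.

Measuring inside vinculin outlines is customary, but it could lose most of your signal. In developing mouse heart, V9131 misses the largely cytoplasmic pY822 puncta. Newborn rat may behave similarly, so check before relying on overlap.

Stain your spare slides for pY822, alpha-actinin and N-cadherin. Compare ventricles using background-subtracted pY822 across whole actinin-defined myocytes, and assess location by dividing mean intensity at N-cadherin junctions by the cytoplasmic mean. Test unmatched puncta with phosphatase and a second phospho-antibody. These checks are weaker than a Y822F mutant, but puncta that pass should be counted.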